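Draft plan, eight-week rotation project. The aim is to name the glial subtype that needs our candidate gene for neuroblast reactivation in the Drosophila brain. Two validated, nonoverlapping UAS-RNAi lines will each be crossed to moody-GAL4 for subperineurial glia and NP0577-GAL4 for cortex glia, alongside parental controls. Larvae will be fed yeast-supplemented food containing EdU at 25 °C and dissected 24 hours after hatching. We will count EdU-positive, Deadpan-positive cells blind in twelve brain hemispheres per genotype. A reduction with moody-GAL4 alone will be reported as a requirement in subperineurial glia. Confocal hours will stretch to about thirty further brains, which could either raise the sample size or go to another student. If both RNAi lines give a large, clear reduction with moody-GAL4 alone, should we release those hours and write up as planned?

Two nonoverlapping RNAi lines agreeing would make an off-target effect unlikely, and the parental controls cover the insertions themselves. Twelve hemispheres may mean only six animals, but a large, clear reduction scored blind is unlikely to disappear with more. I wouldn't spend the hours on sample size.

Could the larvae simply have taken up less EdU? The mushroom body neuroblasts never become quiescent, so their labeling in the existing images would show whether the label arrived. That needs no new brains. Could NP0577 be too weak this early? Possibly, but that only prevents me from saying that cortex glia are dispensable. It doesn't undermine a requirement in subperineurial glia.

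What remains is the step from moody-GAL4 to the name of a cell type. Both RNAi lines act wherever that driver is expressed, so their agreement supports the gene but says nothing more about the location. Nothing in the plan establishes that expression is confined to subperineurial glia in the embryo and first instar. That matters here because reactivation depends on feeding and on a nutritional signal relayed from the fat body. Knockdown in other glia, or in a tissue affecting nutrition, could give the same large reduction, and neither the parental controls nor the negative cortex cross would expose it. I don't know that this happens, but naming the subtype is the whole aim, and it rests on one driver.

Could another driver settle it? Only if I knew that it spared whatever else moody-GAL4 reaches, and its name would be no better guarantee than this one's. I can't choose a cross that separates populations until I know which ones need separating, so looking comes first.

Nothing in the plan would let me predict the pattern. It is simply an empirical fact about moody-GAL4 that, in brains this young, it marks many neuropil glia alongside the subperineurial ones. That doesn't show that neuropil glia cause the phenotype, but it does mean I can't write up as planned.

I'll keep the hours and set up a nuclear reporter cross now, using the same food at 25 °C. At 24 hours I'll stain about ten brains for Repo, identify surface, cortex and neuropil glia by position independently of the reporter, and count what fraction of each is labeled. While dissecting, I'll also look for signal in the fat body and gut. My conclusion will be that the gene is required in moody-GAL4-expressing cells, with each labeled population named. I'd narrow it to subperineurial glia only after a knockdown verified to spare the others gave the same reduction.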